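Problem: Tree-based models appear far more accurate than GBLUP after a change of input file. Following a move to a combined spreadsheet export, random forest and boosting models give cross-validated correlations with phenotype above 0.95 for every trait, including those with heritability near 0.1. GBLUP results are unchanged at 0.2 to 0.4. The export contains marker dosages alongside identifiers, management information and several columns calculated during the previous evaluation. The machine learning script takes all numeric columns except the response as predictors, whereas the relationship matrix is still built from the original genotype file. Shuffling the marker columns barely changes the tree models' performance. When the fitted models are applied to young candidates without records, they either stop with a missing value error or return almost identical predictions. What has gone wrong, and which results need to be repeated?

This is almost certainly target leakage. The script is using the columns from the previous evaluation as predictors, and some of these, such as adjusted phenotypes, residuals, yield deviations or EBVs, contain each animal's own record. Cross-validation cannot protect against this because the answer travels with the row. At a heritability of 0.1, even perfect breeding values would correlate only about 0.32 with phenotype. Shuffling shows that the markers contribute almost nothing, and young candidates fail because the leaked columns are missing or filled with a constant. GBLUP escaped because it never used those columns.

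1. Confirm the source by listing the predictors actually used and inspecting their importance for one trait. Refit with only the nonmarker columns, which should stay near 0.95, and then with only markers, which should fall to around the GBLUP level or below.
2. Select predictors from an explicit list of marker names, joined by animal ID, and make the script stop on unexpected columns. Exclude numeric identifiers, which can encode family or cohort. Include management factors only if they are known at prediction time and handled comparably in GBLUP.
3. Repeat every tree model analysis since the file change, including tuning, feature selection, cross-validation, importance rankings, model comparisons and candidate predictions. The same applies to any other model or ensemble that used this predictor set. Discard the saved models, withdraw the reported accuracies and review any selection decisions based on them.
4. Use identical folds and the same response for all methods, with preprocessing and tuning confined to the training data. Add a validation on the youngest recorded cohort, and check that unrecorded candidates now receive varied predictions.

The GBLUP results and analyses predating the export can stand, provided their phenotypes and folds were unaffected. If tree accuracy remains implausibly high with markers alone, look for duplicate animals or repeated records split across folds, and rerun from the original genotype file with folds grouped by animal.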